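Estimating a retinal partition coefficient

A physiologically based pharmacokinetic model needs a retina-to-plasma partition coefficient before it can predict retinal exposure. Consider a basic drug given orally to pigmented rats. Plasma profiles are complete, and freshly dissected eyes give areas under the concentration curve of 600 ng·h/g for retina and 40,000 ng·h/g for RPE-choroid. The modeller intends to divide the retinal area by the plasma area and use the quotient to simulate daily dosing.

The quotient is only as reliable as the dissection. Fresh retina tends to retain pigmented tissue, giving measured/true = 1 + f(R − 1), where f is the contaminating mass fraction and R is the true RPE-choroid/retina concentration ratio. Here, 1% contamination would supply 400 of the 600 units, inflating the coefficient about threefold.

The retinal profile should therefore be measured again before modelling. Ocular fluids are withdrawn in situ, and each enucleated globe spends 90 minutes in 2 mL of room-temperature 10% neutral buffered formalin. The firmed retina is lifted from the quartered eyecup, specks are picked off, and heavily pigmented pieces are rejected. Histological sections confirm the separation.

Fixation removes less drug than diffusion would suggest, although albino tissue may read a third to a half low. Because support is limited, each drug and strain needs a recovery check: 100 × fixed/fresh concentration, using unseparated retina, RPE-choroid and sclera from opposite eyes. Redistribution between layers escapes this check and remains an uncertainty in the model.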